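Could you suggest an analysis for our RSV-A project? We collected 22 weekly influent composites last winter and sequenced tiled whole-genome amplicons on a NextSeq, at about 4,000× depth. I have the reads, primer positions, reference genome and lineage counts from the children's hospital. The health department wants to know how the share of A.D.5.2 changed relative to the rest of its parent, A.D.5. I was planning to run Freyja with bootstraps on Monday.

Fit individual genomes (haplotypes) from the full RSV-A tree, and only afterward sum by lineage. Freyja gives each lineage one barcode, but circulating viruses carry extra mutations, some shared with neighbors. That can shift abundance between your two groups, and neither depth checks nor bootstraps will reveal it.

WEPP automates the fitting:

1. Supply your reads, primers and reference, plus a complete, lineage-labeled mutation-annotated tree covering last winter, including inferred ancestors.
2. Mask bases below Phred 20 and alleles below 0.5%. Group haplotypes differing only at uncovered sites.
3. Place reads by parsimony, weighting each by 1/[(1 + mismatches) × number of equally good placements].
4. Score nodes as summed read weight times the square root of the genome fraction those reads cover. Take the best, subtract its reads from other scores, and repeat for up to 300 nodes.
5. Add neighbors to reach about 5,000 candidates. Fit proportions by minimizing depth-weighted absolute differences between observed and predicted allele frequencies.
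6. Merge haplotypes below 0.5% into their nearest candidate, rarest first, and refit.
7. Add neighbors within two mutations of survivors. Repeat fitting and pruning until stable, for at most ten rounds.
8. Sum into A.D.5.2 with its descendants and the remaining A.D.5. Pool them if indistinguishable haplotypes span both.

Flag alleles with weighted residuals over two standard deviations from the mean, depth above 60% of average, and frequency error above half the observed frequency. They suggest missing variants, poor selection or artifacts.

Aim for median Phred 38 or better and over 25× per haplotype, or roughly 2,500× total for one at 1%. Validation is limited, and a sparse RSV tree may shrink the benefit, so test your split on simulated mixtures of real genomes. Finally, compare with the hospital's proportions, allowing about a week's lag.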